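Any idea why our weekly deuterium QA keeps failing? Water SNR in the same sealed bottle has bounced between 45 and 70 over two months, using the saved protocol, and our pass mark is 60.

With a sealed bottle and values bouncing both ways, I'd bet on setup variation, particularly bottle position, tuning and flip angle, which a saved protocol doesn't hold constant. Start by plotting water peak area, linewidth and noise standard deviation separately for the scans you already have.

If area varies, make a fixed cradle, tune and match with the bottle in place, and set the deuterium frequency and transmit power each time, since automatic adjustments often cover only protons.

If linewidth varies while area holds, it's the shim. Use the same shim volume and let the liquid settle for ten minutes. Store the bottle in the magnet room so its temperature stays steady.

If noise varies, look for a loose connector, damaged cable or equipment that's only on some weeks. Record noise with the transmitter off while reseating or unplugging one thing at a time. Include the magnet room lights, whose drivers may stay powered and noisy when switched off. With facilities' approval, compare both lights on and lights off against the lighting breaker off. If breaker off is repeatably quietest, use it for all deuterium scans.

At the next session, run ten scans untouched, then five with a full setup between each. Scatter in the untouched runs suggests unstable hardware or a poor noise estimate, so use at least several hundred signal-free points. If it persists, try another coil and have service check the preamplifier and transmit/receive switch.

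Keep the pass mark until repeats agree within about 5%, then reset it from that stable baseline.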